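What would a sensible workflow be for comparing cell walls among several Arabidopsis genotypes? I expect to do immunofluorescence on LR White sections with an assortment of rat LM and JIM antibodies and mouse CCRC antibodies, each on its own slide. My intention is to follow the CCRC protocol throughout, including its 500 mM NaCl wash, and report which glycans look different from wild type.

That wash makes LM and JIM binding less consistent on Arabidopsis LR White sections, so apparent genotype differences could mislead you even when CCRC slides look excellent.

A usable alternative for their washes and anti-rat secondary is 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl. Your own comparison must show how much it helps. Label known positive tissue at both concentrations, about three slides each, on two different days. Keep other settings equal and include controls lacking primary.

Leave the CCRC protocol alone, and switch every rat antibody whose specific signal is stronger or steadier at 100 mM.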